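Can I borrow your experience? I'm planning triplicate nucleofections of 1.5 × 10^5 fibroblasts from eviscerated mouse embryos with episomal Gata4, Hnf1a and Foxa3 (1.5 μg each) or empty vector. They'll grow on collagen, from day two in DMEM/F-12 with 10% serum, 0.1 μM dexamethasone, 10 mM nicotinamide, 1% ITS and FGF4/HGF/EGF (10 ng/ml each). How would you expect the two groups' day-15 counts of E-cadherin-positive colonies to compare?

Let's ask whether anything besides the three factors could give us an E-cadherin-positive colony. The pulse and plasmid DNA kill or stress some cells, which lowers yield but doesn't make them epithelial. Collagen supports fibroblasts as well as hepatocytes. Serum supplies TGF-β and mitogens that favour the fibroblast state, while dexamethasone and nicotinamide support hepatic character without establishing it. Insulin, EGF, HGF and FGF4 encourage growth in whichever cells respond.

Could that mixture expand stray epithelium? Evisceration removes liver and gut but leaves skin, and keratinocytes carry E-cadherin. To obscure our comparison, they would need to form colonies about as often as fibroblasts convert. They fare poorly through fibroblast culture, nucleofection and growth in serum at ordinary calcium levels, so that is unlikely, and the empty-vector plates would reveal them.

Could the plasmids disappear too soon? They do dilute in dividing mouse cells, but we need only a small minority to express the factors long enough to switch.

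We should therefore expect clearly more E-cadherin-positive colonies with Gata4, Hnf1a and Foxa3 on day 15, roughly a handful to a few tens per nucleofection, against none or almost none with empty vector.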